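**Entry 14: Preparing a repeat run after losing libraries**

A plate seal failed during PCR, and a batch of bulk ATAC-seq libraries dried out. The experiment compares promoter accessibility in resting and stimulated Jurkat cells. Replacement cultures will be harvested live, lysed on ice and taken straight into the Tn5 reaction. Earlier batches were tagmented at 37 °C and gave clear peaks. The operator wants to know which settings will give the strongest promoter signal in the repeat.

Keep the tagmentation at 37 °C. That setting sacrifices promoter signal when nuclei have been fixed in formaldehyde, in which case 55 °C improves transcription start site (TSS) enrichment about 1.5-fold. These cells go directly from live culture to lysis and Tn5, so their nuclei are native. Heating them to 55 °C would be expected to lower enrichment by roughly a quarter.

Proceed with the ordinary preparation.

1. Harvest and permeabilise the cells, keeping them cold. Count the nuclei and confirm under a microscope that they are intact.
2. Resuspend 20,000 nuclei in 6.6 µL of PBS containing 0.04% BSA. Scale the volumes if the input differs.
3. Add 10 µL of 2× Nextera or Omni buffer, 0.2 µL of 1% digitonin, 0.2 µL of 10% Tween-20, 2 µL of water and 1 µL of loaded Tn5. Avoid substituting THS buffer, which changes the profile.
4. Incubate for 30 minutes at 37 °C. Use this temperature for both resting and stimulated cells, because a mismatch shifts apparent motif accessibility.
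5. Stop the reaction and purify the DNA as usual. There are no crosslinks to reverse, so no overnight incubation is needed.
6. Amplify with indexed primers, checking the plate seal before starting.
7. Set the minimum depth by dividing the nuclear reads required by one minus the mitochondrial fraction. Take that fraction from the earlier batches. If it is a quarter, 30 million nuclear reads require at least 40 million in total.
8. After sequencing, divide peak aggregate coverage near TSSs by coverage 2 kb away. Review this enrichment alongside the mitochondrial fraction and the fraction of nuclear reads in an independent or pooled peak set. Inspect coverage at the promoters of interest too.

If these measures agree with the earlier batches, continue with the planned comparison.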